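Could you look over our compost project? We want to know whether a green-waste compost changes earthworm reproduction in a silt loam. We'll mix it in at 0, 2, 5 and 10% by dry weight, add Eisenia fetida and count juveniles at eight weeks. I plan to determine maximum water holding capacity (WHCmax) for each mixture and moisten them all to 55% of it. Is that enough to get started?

Match suction first. Compost changes the pores, so equal percentages of WHCmax can leave water unequally available and confound your compost effect.

Measure a retention curve for each mixture, packed as in the vessels. Multiply volumetric water content at pF 1.6 (−40 hPa) by water density and divide by dry bulk density for your gravimetric target. The plain loam may need 65–80% of WHCmax.

This suction gives valid controls in unamended soil, though extra juveniles are unproven. Check aeration in the compost mixtures, and run all four at pF 1.6.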